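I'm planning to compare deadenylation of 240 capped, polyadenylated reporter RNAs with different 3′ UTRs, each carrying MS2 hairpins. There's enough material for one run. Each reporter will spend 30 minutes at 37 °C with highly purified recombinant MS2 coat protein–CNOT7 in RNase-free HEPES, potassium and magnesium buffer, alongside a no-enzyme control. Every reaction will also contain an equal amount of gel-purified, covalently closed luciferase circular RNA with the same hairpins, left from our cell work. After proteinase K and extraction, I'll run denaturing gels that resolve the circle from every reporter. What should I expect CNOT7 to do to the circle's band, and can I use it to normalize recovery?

For the circle to work as a reference, we need the enzyme and no-enzyme reactions to leave the same amount of it intact. CNOT7 is a 3′ to 5′ exonuclease that prefers poly(A) and needs a free 3′ end. A covalently closed circle has none. The hairpins will recruit the fusion protein, but tethering does not turn it into an endonuclease, so even an internal A-rich stretch should be safe.

Binding is still a difference between our tubes, since the circle will carry protein in one and be bare in the other. That could shift its band or drag it into the interphase during extraction. However, we digest with proteinase K first and run denaturing gels, which removes both concerns. The circle will also compete with the reporter for the fusion protein and may slow deadenylation, but every reaction has the same amount with the same hairpins, so that competition is a shared condition of the assay.

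Next we can consider nicking, because a single cut would move a molecule out of the circular band. Magnesium-promoted hydrolysis should be slight over 30 minutes at 37 °C near neutral pH, and it occurs in both tubes. A contaminating endonuclease would affect only the enzyme tubes, but highly purified protein in RNase-free buffer gives us little reason to expect one, and it would reveal itself by fragmenting the reporter bodies too. Any circles already nicked during storage could be trimmed, but they run as linear RNA and were never part of the band we are measuring. Finally, the gels resolve the circle from every reporter, and it is present before extraction, so it experiences the losses we want to correct.

We should expect the circle's band to keep its position and, apart from recovery differences, its intensity, while the reporters shorten. There is little risk of CNOT7 biasing it, so we can go ahead and use it to normalize recovery as planned.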